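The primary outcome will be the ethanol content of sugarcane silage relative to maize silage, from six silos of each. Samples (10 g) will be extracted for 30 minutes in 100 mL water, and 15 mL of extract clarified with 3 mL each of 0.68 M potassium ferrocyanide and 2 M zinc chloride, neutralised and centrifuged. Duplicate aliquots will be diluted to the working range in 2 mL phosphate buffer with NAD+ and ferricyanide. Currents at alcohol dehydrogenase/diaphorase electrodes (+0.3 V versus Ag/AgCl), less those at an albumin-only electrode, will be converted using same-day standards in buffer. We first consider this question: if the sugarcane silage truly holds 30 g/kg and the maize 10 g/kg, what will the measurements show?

Alcohol dehydrogenase oxidises ethanol to produce NADH, diaphorase passes its electrons to ferricyanide, and the resulting ferrocyanide is oxidised at the electrode. Other extract components could add current or inhibit the enzymes, but they would have to do so after clarification and substantial dilution. The extracts will contain roughly 65 and 22 mM ethanol, so reaching a typical working range, around a millimolar or below, dilutes everything else by tens to hundreds of times. Excess zinc precipitates the added ferrocyanide, and neutralisation and phosphate remove most of the remaining zinc. Any direct current from phenolics or residual ferrocyanide also appears at the albumin electrode and is subtracted. What remains should be far too small to distort a threefold difference.

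After correction for dilution, the measurements should therefore give close to 30 g/kg for sugarcane and 10 g/kg for maize. We will average the duplicates, compare the six silos of each crop, and read the result as about three times as much ethanol in sugarcane silage.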